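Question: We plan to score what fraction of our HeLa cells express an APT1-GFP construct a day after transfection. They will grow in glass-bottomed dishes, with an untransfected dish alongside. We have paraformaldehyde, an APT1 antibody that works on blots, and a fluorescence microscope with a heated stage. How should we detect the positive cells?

Best answer: Autofluorescence is the usual worry, but your untransfected dish will show where to set the threshold.

Imaging APT1 does bring another problem to mind. A protein can seem absent when the site that its probe needs is covered. That is probably why endogenous APT1 can stay dark after Triton, yet appear mainly mitochondrial after 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, and 5 minutes at 95°C. Labs disagree on this, so anyone staining the native protein should check against a knockout.

Masking, however, needs a probe that has to bind, and your target makes its own light. The tag appears to send APT1 to the Golgi and plasma membrane, but the cell is green either way.

Image the live dishes at identical settings, count all cells in transmitted light, and report the fraction with GFP above background. You need neither antibody nor retrieval.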